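Repeated friction sweeps are meant to show how well foods such as mayonnaise lubricate. From my reading, the full-fat product's advantage lies mostly in the first sweep. Thickened light versions then catch up, probably as shearing frees their oil, so an average across sweeps understates the gap. What I take from this is that lumping measurements together buries anything peculiar to one of them.

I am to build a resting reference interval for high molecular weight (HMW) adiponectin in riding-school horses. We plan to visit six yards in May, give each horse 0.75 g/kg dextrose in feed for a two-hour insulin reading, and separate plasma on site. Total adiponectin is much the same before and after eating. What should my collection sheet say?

That remark about eating describes a lumped quantity, and I'm reporting just one of its ingredients. If the others stay put or go the opposite way, the lump will scarcely register its movement. Total adiponectin resembles the average across sweeps, with HMW as the sweep that differs. The resemblance stops at the remedy: I already measure HMW separately, and still have to choose when.

For that I need the equine facts. The dextrose meal pushes HMW up, often by something approaching a half, without noticeably shifting the total. No one has established how. An interval built from two-hour blood would sit too high, and healthy horses sampled at rest could later be labelled low.

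Post-test values therefore can't serve as resting ones, and with about one horse in three not rising, no single factor will convert them. My sheet will say to remove hay and concentrates at least three hours ahead, draw HMW with baseline insulin and glucose just before offering the bucket, and return at two hours for insulin and glucose alone.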